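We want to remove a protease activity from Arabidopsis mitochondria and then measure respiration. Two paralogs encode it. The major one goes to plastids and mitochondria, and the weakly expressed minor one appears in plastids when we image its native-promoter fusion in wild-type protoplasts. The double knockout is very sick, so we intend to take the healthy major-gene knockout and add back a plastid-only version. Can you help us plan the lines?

Your design assumes that the minor protease stays out of mitochondria when the major one is gone. Wild-type images cannot establish that. An abundant, redundant paralog can leave a scarce protein undetectable in one compartment, even under more sensitive imaging, so your lines might retain the activity you meant to remove.

Before transforming plants, transfect the minor protein's native-promoter fusion into verified major-gene knockout protoplasts and wild-type protoplasts together. Add a strong-promoter fusion in wild type as a supporting test. A day later, compare single optical sections at equal settings, exposed for dye-stained mitochondria. Use the tagged major protein as your positive control and dye-only cells of each genotype for thresholds.

Should both tests show mitochondrial signal, build your plastid-only rescue in the double knockout instead, transforming a heterozygous parent if necessary. Otherwise, normal respiration could wrongly suggest that the activity is dispensable. Signal from overexpression alone is less persuasive because excess protein can be mistargeted. This effect has little precedent, so whichever design you choose, assay the activity in mitochondria purified from the finished lines.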